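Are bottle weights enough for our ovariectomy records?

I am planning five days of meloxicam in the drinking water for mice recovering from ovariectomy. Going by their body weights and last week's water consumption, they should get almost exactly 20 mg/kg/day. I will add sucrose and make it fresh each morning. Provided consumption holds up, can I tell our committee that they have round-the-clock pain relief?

No. Mice drink mostly in darkness, and their plasma meloxicam halves about every 2.3 hours. Six hours without drinking leaves 0.5^(6 ÷ 2.3), or 16%. Even with perfect daily intake, expect afternoon levels below the estimated therapeutic range, although the effect on pain is unproven. Sucrose and fresh bottles cannot fix that.

Your five-day course can also damage the gut and cause peritonitis, and females are especially vulnerable to serious illness. Ask your veterinarian for another route or drug, such as carprofen, and check coverage with plasma taken just before lights-off.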